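Can a trusted recipe make a sound specimen look faulty? It can with P2X7, a receptor in cell membranes. Extract the human version using the mixture that serves for rats and mice, and parts of it may disappear from the electron microscope's reconstruction. It needs about twice as much of a cholesterol-like additive, possibly for mechanical support.

More generally, a protocol carries the preferences of the material on which it was developed.

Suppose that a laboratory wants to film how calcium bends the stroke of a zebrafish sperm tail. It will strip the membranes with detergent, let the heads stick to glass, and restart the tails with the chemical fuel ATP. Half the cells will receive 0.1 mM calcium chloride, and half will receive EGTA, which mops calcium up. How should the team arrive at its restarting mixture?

Here too, one mixture must serve specimens that may want different things, and the worse-served specimen will seem the less able. Calcium-free tails are the natural place to develop the recipe, much as the rodent receptors were. Tails in calcium would inherit it, like the human protein. If they then lay still, the team might announce that calcium stops them, and never see the lopsided stroke that it can produce.

The receptor needs more of something, but these tails need restraint. Raising ATP makes the moving ones faster while fewer start at all, and at this calcium level, 150–200 µM can halt every one. The effect is unexplained, and the limit is known for only one buffer.

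The team should start at 50 µM ATP, adding 50 µM of its relative ADP to make beat rates more alike. It should try 100, 150 and 200 µM ATP too, with and without calcium, counting moving tails separately from timing them. Both halves of the experiment should then get the dose that keeps the most tails beating steadily in calcium.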